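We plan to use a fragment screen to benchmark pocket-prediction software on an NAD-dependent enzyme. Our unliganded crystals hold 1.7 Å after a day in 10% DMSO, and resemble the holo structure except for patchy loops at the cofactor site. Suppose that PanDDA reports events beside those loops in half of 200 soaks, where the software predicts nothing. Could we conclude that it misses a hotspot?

Most people would ask about solvent damage, but your diffraction after a day in DMSO largely answers that. I'm more concerned that you define a positive as anything unlike the average. When the reference itself fluctuates, that rule produces positives with nothing added. In developing mouse brain, for example, labelled nerve terminals move between daily images and get counted as newly formed.

Your patchy loops can do the same by settling differently in each crystal. PanDDA would flag displaced protein, you would overcount binders, and the software might be penalized for a correct answer. So those events would not establish a hotspot.

Apo crystals can look excellent overall while loops freed by the missing cofactor bury real hits in false ones. Unless the benchmark needs the NAD pocket, regrow them with saturating NAD (5 mM is a reasonable start), leaving out substrates and inhibitors. Check that the loops stay ordered after mock soaking, and analyze about 40 fragment-free crystals, which should show no recurring loop events. Then score the software against convincing ligands in that form.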